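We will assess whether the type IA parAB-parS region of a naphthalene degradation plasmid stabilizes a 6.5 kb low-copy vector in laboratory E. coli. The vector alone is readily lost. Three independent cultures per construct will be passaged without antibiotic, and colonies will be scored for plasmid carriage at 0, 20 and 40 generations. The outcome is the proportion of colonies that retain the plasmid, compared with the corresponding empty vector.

Plasmid-free colonies can result from failed partition, but also from ParB spreading into replication genes and silencing them. Direct cloning therefore risks a false negative. We will bracket the cassette alone with high-affinity, symmetric lac operators, supply lacIq from the backbone and exclude inducers, allowing LacI to obstruct spreading. Activity will be judged against empty vector also carrying lacIq. Poor retention with operators alone will not establish inactivity, because host repressor may be insufficient. As this approach has little validation, both plasmids will also be tested without lacIq.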